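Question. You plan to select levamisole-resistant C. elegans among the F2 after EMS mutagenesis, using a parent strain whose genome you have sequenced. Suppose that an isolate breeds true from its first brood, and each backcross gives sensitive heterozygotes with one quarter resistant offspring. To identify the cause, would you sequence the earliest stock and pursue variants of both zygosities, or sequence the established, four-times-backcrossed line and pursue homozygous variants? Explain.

Model answer. Pre-existing strain differences are the obvious worry, but the parent's sequence lets us subtract them.

The other issue is repeated breeding before analysis, which tends to remove costly genetic material. Plasmids encoding bacterial phage defences can return from cloning broken, possibly because intact copies harm the host. In a worm screen, such loss matters when an F1 founder needed two heterozygous mutations, one of which is lethal when homozygous and later becomes dispensable.

This isolate, however, comes from the F2, breeds true immediately, and segregates as one recessive locus. Its causal allele was already homozygous in a fertile founder, so selfing preserves it. Sequence the backcrossed line, which carries fewer irrelevant mutations, and pursue its homozygous variants.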